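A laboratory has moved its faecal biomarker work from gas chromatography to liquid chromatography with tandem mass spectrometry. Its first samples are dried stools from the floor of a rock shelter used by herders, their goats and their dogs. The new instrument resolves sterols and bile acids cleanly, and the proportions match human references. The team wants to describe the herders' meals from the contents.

Sequence host DNA before calling these stools human. The reason follows from how each signal forms.

Faecal steroids reflect food, host metabolism and gut bacteria. A dog eating people's leftovers or excrement might therefore pass human-looking lipids, although that explanation is untested. A better instrument only measures the same ambiguous mixture more precisely.

The producer also sheds gut cells, which supply separate evidence. Since surfaces collect contamination, extract about 0.25 g from inside each stool, however ordinary it looks. Since most DNA will be microbial, shotgun sequence roughly 2–4 million reads. Since amplification creates copies and mammals share sequences, deduplicate reads of at least 24 bases and assign them by lowest common ancestor against a broad database including dog, human and livestock.

Dog reads, D, and human reads, H, then give D/(D+H). No cutoff is validated, so report both counts beside blanks, sediment and securely attributed stools. Require short fragments with terminal C-to-T damage, and consider eaten dog meat or later contamination. Where dog DNA dominates, report the stool as possibly canine and omit it from the herders' diet.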